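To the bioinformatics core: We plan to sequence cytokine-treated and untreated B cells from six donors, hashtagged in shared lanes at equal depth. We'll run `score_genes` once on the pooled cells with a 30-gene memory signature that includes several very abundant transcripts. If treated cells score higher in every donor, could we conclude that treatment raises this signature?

Batch would be the usual objection, but your shared lanes take care of that.

Your score does respond to something incidental, marker abundance, and such scores mislead when the things compared differ in that trait. Dopamine transporter scans, for example, can read high in small-headed people because template scaling leaves only the striatum's brightest core sampled. In `score_genes`, abundant markers get poorly matched controls, giving each list its own offset. When lists compete to label related states, one can win everywhere.

You, however, are comparing one list with itself. A single pooled run gives both groups identical markers and controls, so the list's offset, which may well be there, cancels in the difference. Yes, you could conclude that treatment raises the signature. Score as planned and test the six paired differences.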